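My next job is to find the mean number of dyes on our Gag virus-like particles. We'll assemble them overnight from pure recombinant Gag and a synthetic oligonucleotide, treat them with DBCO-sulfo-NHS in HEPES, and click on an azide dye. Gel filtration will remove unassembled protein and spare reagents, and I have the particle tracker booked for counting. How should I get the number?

This chemistry marks any accessible amine, and a cuvette reading adds up everything marked. If two kinds of object contribute, the one I name gets credit for both. That is the trouble with Gag particles harvested from cell cultures: a minority of extracellular vesicles can hold almost all the dye despite their common origin, so one has to ask whether vesicles explain the reading.

But that requires vesicles in the tube. Ours is a mixture of purified components, with no cells or membranes to shed any, and the column takes out the soluble labelled material. I'll read bulk fluorescence against dye standards, subtract a control without DBCO, and divide by the particle count.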